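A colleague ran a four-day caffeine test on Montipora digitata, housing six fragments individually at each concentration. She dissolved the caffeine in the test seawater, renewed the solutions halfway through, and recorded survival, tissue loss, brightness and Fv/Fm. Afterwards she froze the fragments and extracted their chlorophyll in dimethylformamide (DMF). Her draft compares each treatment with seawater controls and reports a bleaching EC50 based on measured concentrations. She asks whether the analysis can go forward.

Normal survival, tissue cover, colour and Fv/Fm do not prove that a control coral is unstressed. This matters when DMF carries a chemical into the exposure water, because living Montipora digitata can eject its mesenterial filaments below the customary 100 µL/L while those readings hold steady. Such a design calls for solvent-free dosing or, failing that, scoring of filament ejection.

In her experiment, however, DMF touched the fragments only after they had been frozen. The living corals received caffeine and seawater, so the solvent cannot have influenced their responses. Seawater is the correct control, and she needs neither a solvent group nor a repeat exposure.

She should go ahead with the ordinary checks. The controls should have no deaths, tissue loss in no more than one fragment, a starting Fv/Fm of at least 0.45, and only slight bleaching. If they pass, she can report her EC50 with its confidence interval. If enough fragments died to estimate an LC50, she should give that too and draw her conclusion from whichever is lower.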